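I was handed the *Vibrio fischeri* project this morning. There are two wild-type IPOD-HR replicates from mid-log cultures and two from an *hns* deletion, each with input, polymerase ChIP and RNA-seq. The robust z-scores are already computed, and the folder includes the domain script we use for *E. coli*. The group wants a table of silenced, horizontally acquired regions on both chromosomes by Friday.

That script only looks for high scores, and I doubt that is enough. The assay measures interphase recovery, and bound DNA can be under-recovered. In *V. cholerae*, the AT-rich foreign regions associated with H-NS often run negative, whereas the positive ones lean toward higher GC and metabolism. If my organism behaves similarly, I would hand over a tidy table of largely the wrong regions. Relaxing the cutoff would never reach the others.

I therefore need two passes. For the first, I'll make 256 bp and 512 bp smoothed tracks and take the former's 90th percentile as my threshold. Any stretch of at least 1,024 bp whose median on the latter exceeds it becomes a seed, which I'll extend until the median fails or the signal crosses zero. For the second, I'll negate the scores and derive the threshold again. The outputs go in separate files.

Could our processing manufacture troughs? Yes, polymerase subtraction could do so at heavily transcribed genes. I'll keep a negative call only if plain IPOD versus input is also depleted. Every call must also be weakly transcribed, present in both replicates and supported by uniquely mapped input. Unmappable repeats get marked as missing.

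Then I'll ask which file looks like H-NS, testing AT content, mobile elements and any known sites against length-preserving permutations. I mustn't filter for AT first, or the test becomes circular. I'll also view any known silenced islands directly.

The mutant matters because the *V. cholerae* assignment leans on another strain's ChIP-seq, and the cause of depletion is unproven. Holding wild-type boundaries fixed, I'll look mainly for more polymerase and RNA. A negative domain should rise when H-NS is lost, so I won't require a falling score. Since only some domains may respond, each gets its own row, with its sign and supporting evidence.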